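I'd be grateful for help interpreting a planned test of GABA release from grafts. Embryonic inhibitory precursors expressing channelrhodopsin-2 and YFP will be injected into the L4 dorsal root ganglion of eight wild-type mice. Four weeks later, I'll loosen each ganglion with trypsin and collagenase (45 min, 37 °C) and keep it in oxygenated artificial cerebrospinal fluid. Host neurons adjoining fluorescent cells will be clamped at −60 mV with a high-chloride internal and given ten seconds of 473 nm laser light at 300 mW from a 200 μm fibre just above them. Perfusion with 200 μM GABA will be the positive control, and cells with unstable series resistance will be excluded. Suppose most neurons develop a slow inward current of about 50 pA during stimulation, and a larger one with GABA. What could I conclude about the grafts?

Channelrhodopsin-2 needs only about 1–10 mW/mm² of blue light to depolarize cells. Your 300 mW through a 200 μm fibre gives roughly 10,000 mW/mm² at the tip, about a thousand times more, and delivers 3 J over ten seconds. Even if only a small fraction is absorbed, that could warm the nearby tissue by several degrees or more. Warming changes leak conductances and electrode potentials, and many dorsal root ganglion neurons have heat-activated cation channels. A slow inward current of 50 pA is well within what those effects could produce without any graft.

You therefore could not yet conclude that the grafts release GABA. With high internal chloride, a GABA-A current would indeed be inward at −60 mV, but so would a heat-evoked cation current. The response to perfused GABA shows only that the host neurons have working receptors, and stable series resistance does not exclude heating.

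Reduce the power to around 1 mW or less, use brief pulses, and confirm by recording from fluorescent cells that this activates them. Then apply identical light to ungrafted ganglia or, better, YFP-only grafts. Test whether gabazine or bicuculline reversibly blocks the host current, and whether its reversal potential follows chloride. A current that persists at low power, requires channelrhodopsin and is blocked by the antagonist would support GABA release from the grafts. One that also appears in the control ganglia would be a light artefact.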